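A kinase assay is meant to reveal phosphate added by a chosen enzyme. Substrate made in E. coli, though, can already carry phosphate, probably from bacterial kinases, and the chosen enzyme gets the credit. A host picked for convenience can leave its own mark on the readout.

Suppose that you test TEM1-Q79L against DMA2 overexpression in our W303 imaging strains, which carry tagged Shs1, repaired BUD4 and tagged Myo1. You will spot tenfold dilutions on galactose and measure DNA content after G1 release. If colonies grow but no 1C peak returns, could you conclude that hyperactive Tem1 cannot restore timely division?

That inference also assumes a silent host, and would charge the host's effects to the protein under test. Full-length Bud4 is the resident activity here, though it hides a success where the bacteria fake one. By an unknown mechanism, TEM1-Q79L restores division by cytometry only with W303's native BUD4 truncation, while septin clearance and proliferation return with either allele. Before concluding anything:

1. Build control, defect, suppressor and combined strains with both repaired and native BUD4.
2. Spot all eight. For cytometry, induce each 30 minutes before release and sample into the second cycle.
3. Film the repaired set and the truncated defect and combined strains.
4. Record clearance, ring constriction, division and growth separately for each allele.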